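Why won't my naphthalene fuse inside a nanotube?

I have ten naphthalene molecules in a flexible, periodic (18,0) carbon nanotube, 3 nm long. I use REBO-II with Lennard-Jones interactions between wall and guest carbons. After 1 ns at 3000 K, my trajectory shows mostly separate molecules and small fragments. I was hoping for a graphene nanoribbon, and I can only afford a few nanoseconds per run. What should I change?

Bound hydrogen is blocking fusion, and further heating will destabilize the tube. Weaken the C–H bond, but only modestly. Hydrogen also caps the ribbon's edges and keeps it flat, so stripping it favors cages and inner tubes.

In the C–H attraction, B·exp(−βr), raise β from 1.4344 to 1.54 Å⁻¹ and leave the other parameters alone. This lowers the isolated bond energy from 4.53 to about 3.8 eV, within the useful range of roughly 3.7–4.0 eV. Leave released hydrogen in the cell so it can reattach.

Run NVT with a 0.1 fs step and 0.01 ps damping, heat at 100 K/ps to 3000 K, hold for 1 ns and minimize. Scan β from 1.50 to 1.57 in steps of 0.01, since the window may be only a step or two wide.

Choose a product with many hexagons, guest atoms averaging about 0.6–0.8 Å from their best-fit plane, and roughly 0.3 bound hydrogens per guest carbon. Raise β if hydrogen-rich fragments persist, and lower it if bare edges curl. Sensitivity to packing is untested, so try several starting arrangements.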